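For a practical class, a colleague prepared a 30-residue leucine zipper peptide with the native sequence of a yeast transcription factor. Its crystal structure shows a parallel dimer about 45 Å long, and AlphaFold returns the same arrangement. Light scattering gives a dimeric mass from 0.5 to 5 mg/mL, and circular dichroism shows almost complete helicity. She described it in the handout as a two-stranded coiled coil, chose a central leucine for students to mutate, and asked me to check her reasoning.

Her reading is sound, and the class can go ahead.

Agreement among a crystal, a prediction and a mass deserves suspicion when a helical chain is long enough to turn around and pack against itself. Two such hairpins can make a stubby four-helix bundle that weighs the same as an extended dimer, and both crystallisation and prediction can miss it. For those proteins, I would ask for length and thickness from solution X-ray scattering.

This peptide has only 30 residues, or about four heptads. After spending several residues on a turn, each arm would have fewer than two heptads, which is too little for an ordinary zipper sequence to form a competitive core. The turn and extra frayed ends would also be hard to reconcile with its nearly complete helicity. There is no credible folded-back rival to justify beam time.

She should keep the description and use the crystal coordinates to choose the buried leucine. The students can then compare melting curves for the native and mutant peptides at equal concentration, since dimer stability depends on concentration.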